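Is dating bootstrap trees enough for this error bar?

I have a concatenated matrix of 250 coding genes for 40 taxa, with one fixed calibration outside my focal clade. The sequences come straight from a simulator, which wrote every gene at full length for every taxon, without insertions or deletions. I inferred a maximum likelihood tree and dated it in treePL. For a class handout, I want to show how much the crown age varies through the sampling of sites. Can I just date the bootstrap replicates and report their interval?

Yes, that is the right calculation here.

A bootstrap interval can be misleadingly narrow when a matrix has been built from reads. Assembly, alignment and sample filtering can change the crown's depth relative to the calibrated node, and every replicate inherits those choices. With such data, you would date several differently processed matrices and report the spread.

Your simulator, however, supplied complete sequences with no indels. Nothing was assembled, the homology of each column is known, and every completeness threshold would keep the same 40 taxa. Realigning could only introduce mistakes.

Go ahead and generate a few hundred site bootstrap replicates, then estimate their branch lengths on your fixed, rooted topology. Prime treePL, choose smoothing by cross-validation, and date each replicate with the same calibration. Report the original tree's crown age along with the 2.5th and 97.5th percentiles of the replicate ages. In the handout, explain that this interval describes site sampling, given the topology, models and calibration.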